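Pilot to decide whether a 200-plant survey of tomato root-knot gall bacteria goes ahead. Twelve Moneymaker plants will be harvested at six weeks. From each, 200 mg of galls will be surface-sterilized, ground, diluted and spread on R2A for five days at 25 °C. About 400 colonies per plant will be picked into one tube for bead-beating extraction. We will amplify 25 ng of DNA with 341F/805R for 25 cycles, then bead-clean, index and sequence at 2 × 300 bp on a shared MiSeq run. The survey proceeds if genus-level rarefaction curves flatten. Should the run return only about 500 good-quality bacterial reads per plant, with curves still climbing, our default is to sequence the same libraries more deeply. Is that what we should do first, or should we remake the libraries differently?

We should ask whether 500 reads would mean too little sequencing or libraries full of the wrong thing. With galls, the obvious worry is that 341F/805R also amplifies plant plastid and mitochondrial sequences, which can swamp the bacteria. But that problem belongs to DNA extracted from tissue. We are diluting the tissue, growing bacteria and extracting picked colonies, so tomato and nematode DNA should be a trace at most. Blocking clamps or different primers would have almost nothing to remove.

Could we have the contamination and primer dimers that trouble low-biomass samples? With 25 ng of essentially bacterial DNA, 25 cycles and a bead cleanup, neither is likely to dominate. Bead beating deals reasonably with tough cells, and an amplicon of roughly 460 bp leaves ample overlap at 2 × 300 bp. Nothing here points to faulty construction, whereas a small share of a shared run would readily explain the yield.

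Then we should ask whether climbing curves are themselves suspicious. Even if all 400 colonies contributed equally, a genus represented by one colony would average only 1.25 reads out of 500, and we would miss it about 29% of the time. Unequal colony sizes and 16S copy numbers make some genera rarer still. A sound library could therefore easily be climbing at that depth. At 20,000 reads, the same colony would average 50, and one contributing a tenth as much would still average five. Because each pool contains a limited number of colonies, extra reads should bring us to a plateau.

That plateau will describe the genera among our picked R2A colonies, rather than everything living in a gall. This follows from the culture design, and remaking libraries from the same DNA would not change it.

We should keep the default and sequence the same libraries more deeply, aiming for about 20,000 good reads per plant. I'm confident that is the right first step.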